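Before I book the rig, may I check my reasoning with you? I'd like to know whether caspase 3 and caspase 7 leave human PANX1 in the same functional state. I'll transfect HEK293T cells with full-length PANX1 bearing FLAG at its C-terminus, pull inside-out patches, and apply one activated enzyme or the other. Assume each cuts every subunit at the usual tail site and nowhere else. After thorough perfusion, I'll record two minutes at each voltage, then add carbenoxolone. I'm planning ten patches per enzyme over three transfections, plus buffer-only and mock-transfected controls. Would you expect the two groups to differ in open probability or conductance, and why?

Both caspases cut after Asp379, so under the stated assumption they leave the same protein in the membrane. A lasting difference would require something other than that protein to differ between patches.

The FLAG tag could affect the intact channel, but it sits downstream of the cut and leaves with the tail. Its roughly 1 kDa is therefore absent from every recorded channel.

Released tails could matter if they lingered and blocked the pore. However, even 100 channels release only about 700 peptides, which in a roughly 0.5 mL bath amounts to a few attomolar, far below any plausible blocking concentration. A free peptide diffuses 10 µm in roughly a tenth of a second, compared with minutes of perfusion and recording. The enzymes may also cut at different rates, but complete cleavage before recording removes that distinction.

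No difference in open probability or unitary conductance is therefore expected. Both groups should show the same carbenoxolone-sensitive channels, with little comparable activity in the controls. Activation time may differ with enzyme activity, and total current will vary with channel number, so the comparison should use unitary conductance and per-channel open probability at matched voltages once activity has plateaued.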